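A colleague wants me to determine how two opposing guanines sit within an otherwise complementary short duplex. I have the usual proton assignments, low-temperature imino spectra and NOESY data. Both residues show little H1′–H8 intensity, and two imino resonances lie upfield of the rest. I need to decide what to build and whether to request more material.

I am tempted to read this as two anti bases with two imino bonds, but neither conclusion follows. Exchange broadening can hide a syn NOE, and cold, acidic conditions can preserve an unbonded imino signal.

I will begin with Hoogsteen pairing that alternates between syn–anti and anti–syn. Whichever guanine is anti supplies its imino to the partner's O6 and its amino group to N7, leaving the partner's imino in water. Broad aromatic peaks or extra neighboring iminos would support exchange, and I will derive no distances from broadened signals.

I do need more material, with one mismatch residue replaced by N1-methylguanosine to fix it in the syn position. Its C8 should then appear approximately 4 ppm downfield of ordinary anti guanines, and its H1′–H8 NOE should rival the cytosine H5–H6 reference.

Because this trap has been tested in few duplexes, I will verify that it removes the syn imino and leaves the others essentially in place. Only then will I build a separate model for each orientation of the unmodified pair.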